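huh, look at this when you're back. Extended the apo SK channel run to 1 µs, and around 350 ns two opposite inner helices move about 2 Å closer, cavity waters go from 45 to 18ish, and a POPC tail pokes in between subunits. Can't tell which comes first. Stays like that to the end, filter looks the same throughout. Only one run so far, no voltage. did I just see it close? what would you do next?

Possibly. Helix narrowing with water loss looks like hydrophobic gating, which doesn't need an empty cavity, but 18 waters could still form a conducting path, and one run can't separate closure from a lipid wedging into a partly collapsed pore. If apo means calcium-free, closure is plausible. If calmodulin is missing altogether, I'd be more suspicious.

First I'd plot both diagonal helix distances, cavity waters and tail carbons in the pore from 300 to 400 ns at your finest frame spacing. Look for a continuous dry stretch along the axis, check that the tetramer is intact, and compare the gate with a closed SK structure.

Then run five replicas of 300 to 500 ns from about 300 ns with new velocities, plus two or three independent starts with rebuilt membranes, to see whether the event and its order recur. An open SK structure treated identically should stay wet. From the late state, remove the intruding lipid and re-equilibrate. Rapid rewetting suggests the lipid holds it dry, while staying dry points to the helices. Keeping tails out with a flat-bottom restraint from before the event tests whether they trigger it. Leave the backbone free in these tests, since drying can need the helices to move together, and holding them apart can make a closed channel look open.

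Finally, compare wet and dry snapshots at around 300 mV. SK conductance is low, so zero crossings alone proves little. If the wet state barely conducts, compare K+ free energy profiles instead.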